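In the spleen of chickens carrying a CSF1R reporter transgene, some conventional dendritic cells (cDCs) can show little or no fluorescence, so gating on the reporter first undercounts them. In three-week-old birds of the CSF1R-eGFP line, expect to lose about a fifth. Such cells also occur at twenty weeks, although the same proportion shouldn't be assumed.

At least in the older birds, reporter signal does not track surface CSF1R among cDCs: reporter-negative cDCs carry as much as reporter-positive ones. Why their fluorescence is low is unknown. The transgene may be silenced, or they may be the dim tail of one weakly fluorescent population, in which case the loss would depend on your detector and gate placement.

Either way, define total cDCs without the reporter. A workable recipe is to stain splenocytes for 30 minutes on ice with anti-FLT3 (ROS-AV184) at 0.1 µg/ml and XCL1-AF647, which detects XCR1, at 0.2 µg/ml. Detect the anti-FLT3 with goat anti-mouse IgG1-PE diluted 1/2000. XCL1 can bind dead cells that lack its receptor, so exclude dead cells with SYTOX Blue (1 mM stock, diluted 1/4000). Plot FLT3 against XCR1 for all live singlets and keep the FLT3-high XCR1-positive cluster, confirming gates with fluorescence-minus-one controls. Require high FLT3, because some macrophage-like cells stain weakly for it. Only then split the cluster by eGFP, and count both fractions in each bird instead of applying a fixed correction.

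Any reporter gate loses target cells that lack the signal, and the loss is invisible from inside the gate. This particular gap is known in the spleen of unchallenged birds of one line, and neither its presence nor its size should be assumed in another line or tissue. In a similar system, identify your cells by independent markers by default, which here costs just two stains.

If your counts must rely on a reporter gate, check it first. Stain about three reporter birds per group and a wild-type control, acquire without an eGFP threshold, and see how many cDCs fall outside your usual gate. Confirm that those cells are MHCII-high and negative for the macrophage marker MRC1L-B.

Gating on the reporter first is right when you are studying reporter-positive cells and label them as such, or when sorting cDCs with subsequent FLT3 and XCR1 gates and needing neither full yield nor a representative sample. For total counts, keep the reporter gate only if the loss is negligible in every group under your conditions. Otherwise, gate on FLT3 and XCR1 first.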